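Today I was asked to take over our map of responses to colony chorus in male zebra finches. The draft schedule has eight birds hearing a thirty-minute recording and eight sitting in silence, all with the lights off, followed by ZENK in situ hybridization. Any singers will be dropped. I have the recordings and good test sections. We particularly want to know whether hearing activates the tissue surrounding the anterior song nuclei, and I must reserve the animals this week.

That tissue is exactly where hopping induces ZENK, and a chorus may well get the males hopping, dark or not. The draft could give us a convincing positive answer caused entirely by movement. I need eight motionless listeners, which changes the reservation.

First, I will try the chorus under infrared video and measure the share p that stays awake, silent and still. I need about 8/p playback birds, so sixteen if half qualify and twenty-four if a third do. Losing half or more is plausible, but the evidence is slim, so my pilot decides. Controls may need spares too.

Second, a labmate who does not know the treatments will count every bird's hops, steps and wing movements over the session and the hour leading up to it.

Third, those counts will determine who enters the primary comparison. Nobody has validated a threshold, so I will fix one from resting controls before looking at sections and hold both groups to it. Sleepers and singers are out as well. I will list exclusions and acknowledge the possible bias toward unresponsive males.

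Fourth, I will hybridize the movers as a separate set, with some males that hop in silence if available.

Fifth, I will outline song nuclei, auditory borders and movement areas separately through serial sections, since mere tens of micrometers can divide them.

Sixth, I will plot expression against movement for each region. To accommodate saturation, I will try log(expression) = a + b × log(1 + movements) + c × playback. Unless the groups overlap in movement, c cannot isolate playback.

Seventh, signal in cerebellar lobule VI or the anterior striatum of a bird scored as still will send me back to his video.

I will call the anterior tissue hearing-responsive only if still listeners exceed still controls. If only movers show induction, I will call it movement-associated, while allowing that a weak auditory response could have escaped us.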